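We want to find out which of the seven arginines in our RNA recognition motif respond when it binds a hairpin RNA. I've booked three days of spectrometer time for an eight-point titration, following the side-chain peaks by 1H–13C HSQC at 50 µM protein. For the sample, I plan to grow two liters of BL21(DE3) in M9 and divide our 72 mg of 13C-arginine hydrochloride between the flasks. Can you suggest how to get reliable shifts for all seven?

The share of labeled arginine that ends up in E. coli protein is not proportional to the amount supplied. The curve is sigmoidal, lying low until roughly 40 mg/L and topping 85% at 80–120 mg/L. Your hydrochloride contains 60 mg of arginine, so two liters gives only 30 mg/L. That may satisfy a biomass estimate, but feedback inhibition does not make it sufficient. Weak peaks could then vanish with slight broadening and leave you unable to follow binding.

Grow 600 mL instead, which gives 100 mg/L. Supply the label at an OD600 around 0.6, induce half an hour afterward, and allow three hours at 37 °C.

These thresholds have not held in every lab, so test the protein before using any RNA. Against a concentrated unlabeled sample, measure the HSQC height ratio R for each arginine Cδ–Hδ peak and the mean ratio s for methyl peaks. The average of 0.011 × R/s approximates enrichment. Once it is high, titrate and plot each arginine's shift change against RNA concentration.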